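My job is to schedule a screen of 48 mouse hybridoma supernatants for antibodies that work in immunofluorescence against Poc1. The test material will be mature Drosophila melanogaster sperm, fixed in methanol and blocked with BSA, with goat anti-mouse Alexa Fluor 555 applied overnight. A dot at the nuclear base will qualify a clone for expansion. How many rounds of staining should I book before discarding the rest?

The number of rounds depends on whether a useless clone can fail. Every slide shares one detection reagent, and I am crediting whatever lights up to the ingredient that varies. If the shared reagent marks the expected place on its own, everything passes, and repeating the screen merely makes the passes look reliable.

My shared reagent is a goat IgG, and most tested goat and donkey IgG secondaries label precisely this part of mature sperm without a primary. I could get 48 apparent hits, keep the brightest by chance, and throw away the good clones. The mechanism is unknown, so I can't count on serum blocking or a shorter incubation to rescue the screen.

I'll therefore book a pilot first, using an anti-mouse alpaca VHH or chicken IgY conjugate that covers our isotypes. The few reagents of these kinds that have been tested leave the region dark. Mine will go alone onto mature sperm, overnight at 4 °C, at several dilutions and with the screen's imaging settings. Spermatocytes won't do, since they can be blank when sperm are not.

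Once the nuclear base is clean, I'll book one full screen and two repeats of the hits. The monoclonals may themselves stick, being mammalian IgG, so each round gets matched nonimmune mouse IgG. I'll discard nothing until the finalists have been checked on sperm lacking the target, where a specific dot should disappear.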